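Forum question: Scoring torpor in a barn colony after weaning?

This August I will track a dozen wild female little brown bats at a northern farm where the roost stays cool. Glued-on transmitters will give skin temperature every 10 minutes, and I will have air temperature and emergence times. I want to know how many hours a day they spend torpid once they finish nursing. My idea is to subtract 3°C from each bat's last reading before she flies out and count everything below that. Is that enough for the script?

Best answer: Only if that last reading is warm. In wild female little brown bats at a cool site, some individuals, including some that have finished nursing, read cold for days or right up to emergence. Their cutoffs drop, and cold hours get scored as normal. A departure reading of 22°C would give a cutoff of 19°C, so an afternoon at 20°C would vanish from your total.

1. Drop days with more than 60 minutes missing.
2. For each bat, find three possible baselines: her pre-emergence reading, her most common reading, and the 80th percentile of her pooled readings.
3. Draw them on her trace with air temperature and emergence times. Look for a warm plateau above about 32°C. This is the step that matters most.
4. If all three lie on it, keep your plan. If only some do, choose a warm one and report how the hours differ between choices.
5. If none does, check that the tag was attached and discard faulty readings. The plot cannot settle this, since a shed tag and a torpid bat can both follow the air. Then first try a baseline from any warm spells. If there are none, flag her durations as unreliable.
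6. Subtract 3°C from the accepted baseline and score torpor wherever at least two consecutive readings fall below it.
7. Report daily minimum skin temperature as well. It requires no cutoff, although tag errors affect it too.

Follow-up: "If I just use the 80th percentile for everyone, can I count on it working?"

Reply: No. It is workable, but it isn't known to beat the other two, and it is warm only if more than about a fifth of the readings are. In persistently cold females it yields cutoffs in the 20s Celsius and shortens scored torpor. Use it where your plot puts it on the plateau, and run your final analysis both with and without the flagged bats.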